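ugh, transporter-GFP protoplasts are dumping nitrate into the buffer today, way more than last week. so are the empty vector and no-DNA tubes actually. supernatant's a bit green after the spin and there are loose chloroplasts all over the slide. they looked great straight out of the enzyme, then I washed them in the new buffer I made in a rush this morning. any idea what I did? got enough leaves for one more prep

Your new wash buffer is most likely hypotonic, with the mannitol left out or a stock misdiluted. Green supernatant and loose chloroplasts mean the protoplasts are bursting and spilling their nitrate, which explains the controls too. Today's efflux numbers aren't usable.

Remake it before cutting more leaves, matching the osmoticum in your enzyme solution, usually 0.4 to 0.5 M mannitol (73 to 91 g/L). If you wash in W5, that's 154 mM NaCl, 125 mM calcium chloride, 5 mM KCl and 2 mM MES, pH 5.7. Wrong pH or detergent residue are the next suspects, so check the pH and use a fresh container. Replace anything else you made this morning too.

An osmometer will settle it fastest, as the wash should read close to last week's, typically 450 to 650 mOsm/kg. Otherwise, put any surviving protoplasts into drops of suspect and remade buffer and watch for ten minutes. Swelling and popping in only the suspect drop confirms it.

On the last prep, wash a small aliquot first and hold the rest in the enzyme solution until it passes. Spin at about 100 g for two minutes with low brake, and resuspend by rocking. If that aliquot bursts too, check that the centrifuge setting hasn't changed and wash in your digestion buffer made without enzymes.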